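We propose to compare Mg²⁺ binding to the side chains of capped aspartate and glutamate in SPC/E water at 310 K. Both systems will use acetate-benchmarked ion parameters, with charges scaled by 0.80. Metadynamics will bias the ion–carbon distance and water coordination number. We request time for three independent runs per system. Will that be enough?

Slow shedding of water is the obvious objection to so few runs, but biasing the coordination number addresses it.

I also noted that two candidates share one setting. That distorts a ranking when it suits one and leaves the other far from its best value. With Ca²⁺ against Mg²⁺, a common 0.80 can underbind calcium and invent a magnesium preference of about 3 kJ/mol, which is why those ions are calibrated separately on acetate, calcium at about 0.85.

Here, however, both systems pair magnesium with a carboxylate, in the water model and at the temperature where 0.80 agrees with experiment. Keep it for both. Three runs each is a reasonable allocation. Start them independently, report the difference with its uncertainty across runs, and extend them if the estimates still drift.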